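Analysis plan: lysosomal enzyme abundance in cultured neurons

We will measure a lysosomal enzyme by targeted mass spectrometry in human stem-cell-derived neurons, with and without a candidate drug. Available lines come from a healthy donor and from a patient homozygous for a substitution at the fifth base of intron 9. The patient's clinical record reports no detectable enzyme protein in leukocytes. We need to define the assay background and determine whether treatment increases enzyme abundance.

Background will be defined with neurons carrying a validated deletion of the gene. Patient neurons will be presumed to contain some enzyme until tested. Their variant preserves the coding exons and may only weaken the splice donor, so absence from blood cells does not establish absence from neurons. Using them as the blank could subtract real protein from every sample.

Before evaluating the drug, we will run healthy, patient and deletion neurons, treated and untreated, in one batch. We will monitor unique peptides within exon 9 and on either side of it, since an in-frame skip could preserve most of the protein.

Peptide signals found in healthy and patient neurons but missing from the deletion will count as residual enzyme. Signals found in all three will be investigated as interference. For each clean peptide and condition, the residual fraction will be the patient signal divided by the healthy signal, each normalized to its internal standard and protein input.

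Detection will not be taken as proof of activity. We will call the patient neurons negative in this assay only if they match the deletion.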